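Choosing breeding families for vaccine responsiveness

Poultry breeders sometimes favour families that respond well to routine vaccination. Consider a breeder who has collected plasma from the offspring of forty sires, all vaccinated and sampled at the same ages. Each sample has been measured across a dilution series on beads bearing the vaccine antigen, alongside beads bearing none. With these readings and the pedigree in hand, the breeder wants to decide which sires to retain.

A family ranking inherits any flaw in the score given to each bird. The familiar score, EC50, works when all curves approach one maximum. Polyclonal plasma, however, can produce vastly different maxima. Two birds whose curves differ a hundredfold at every dilution have the same EC50, and no pedigree model can recover the discarded difference.

Begin, therefore, by viewing the birds' curves together without rescaling. Where their heights vary widely, subtract the empty-bead background and calculate

AUC = Σ ½(yᵢ + yᵢ₊₁)(xᵢ₊₁ − xᵢ),

where y is net signal and x is log reciprocal dilution. Use the same endpoints for every bird. Enter this score in the family analysis, allowing for hatch and plate, and favour sires whose offspring rank highest.

Later generations may need only log(antigen signal / empty-bead signal) at 1/100. Lying near a bird's own plateau does not invalidate that reading, although samples crowded against a common assay ceiling require more dilution.

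These scores are semiquantitative and have not been widely validated. Before selecting, confirm that they order a subset of birds much as an independent quantitative assay does.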